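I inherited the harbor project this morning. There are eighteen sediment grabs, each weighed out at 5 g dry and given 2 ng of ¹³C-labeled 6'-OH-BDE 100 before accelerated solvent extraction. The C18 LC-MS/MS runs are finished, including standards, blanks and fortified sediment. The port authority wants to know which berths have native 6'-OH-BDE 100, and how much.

My first decision is what to integrate. This compound and its label both turn into a slightly earlier-eluting, unidentified OH-pentaBDE, and our extraction promotes that. If I simply copy the standard's window, I will discard real analyte and might call a contaminated berth clean. The label only rescues that approach if conversion is equal and enough parent survives.

I'll overlay fortified sediment on a standard to get the spacing, then find the pair afresh in each labeled trace, since mud extracts move retention times. Native peaks count only with a coeluting labeled partner and the confirmation transition. Where only product appears, I'll keep the detection and flag it.

Then I'll add parent and product within each channel and divide the native total by the labeled total to get R, treating standards and blanks identically. With slope a and intercept b from R against concentration ratio, my result is [(R − b)/a] × 2/5 ng/g.

I can't assume both peaks respond equally. I'll compare product shares across channels and report spike recoveries, since results could still be nearly twofold low.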